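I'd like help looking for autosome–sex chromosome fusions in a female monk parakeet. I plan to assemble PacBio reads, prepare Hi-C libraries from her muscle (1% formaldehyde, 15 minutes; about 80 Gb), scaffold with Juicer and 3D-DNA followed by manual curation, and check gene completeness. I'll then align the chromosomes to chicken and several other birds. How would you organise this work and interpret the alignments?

A female gives you both Z and W, and 80 Gb of Hi-C is roughly 65-fold coverage of a parrot genome, ample for scaffolding. A misjoin could mimic a fusion, but at this depth it should show a break in contacts during curation, whereas a real junction has continuous contacts and usually spanning PacBio reads.

So assemble, scaffold, curate and run BUSCO, then identify Z and W by homology and half-depth coverage in their differentiated regions. Align to chicken, using the other birds to distinguish parakeet fusions from chicken fissions. Call a fusion wherever a block that is autosomal in the outgroups joins Z or W across a well-supported junction.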